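Cells immortalized with SV40 large T can still switch on p53 target genes. When telomeres are uncapped by deleting TRF2 in large T-immortalized mouse fibroblasts, Cdkn1a (p21) is among the top upregulated genes, the p53 target set rises, and the cells stop proliferating. The usual reasoning is that large T inhibits p53, so its targets will stay flat. That reasoning misses one of the strongest hits, and it invites you to dismiss a negative result as an artifact of immortalization when p53 targets are in fact responding.

Be alert whenever you damage DNA or remove a genome-protecting protein in a large T line, and your prediction, control or interpretation depends on p53 being off.

The likely explanation for the rise is that the damage signal is strong enough to activate p53 despite large T. Alternatively, large T may still block most p53 function, with other stress pathways raising the transcripts and chromosome fusions halting growth. Either way, the presence of large T does not tell you whether these genes will respond.

Check the pathway in your own line before attributing anything to p53 inactivation. While the damage is present (about seven days after induction for TRF2 deletion), confirm that the deletion or treatment worked and measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR in triplicate, against undamaged controls and, if you use Cre, Cre-only controls. If you have RNA-seq data, a workable approach is to test for enrichment of the Hallmark p53 set and inspect the same genes.

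A joint rise shows that the targets respond, though not that p53 works at full strength. When an important negative result could depend on that difference, repeating the experiment in nonimmortalized cells or tissue is a workable way to confirm it.

The induction despite large T is established for the one deletion and cell type described above. For other large T mouse fibroblast lines or other strong, persistent damage, induction is a reasonable first prediction, but it needs the check. With mild or brief damage, human cells or other viral oncoproteins, assume neither a response nor silence, and measure the targets.

If the targets rise together, do not treat your line as p53-null, and do not explain away a missing effect by saying that large T has silenced the pathway. If they do not, move your questions about the p53 response to primary cells.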